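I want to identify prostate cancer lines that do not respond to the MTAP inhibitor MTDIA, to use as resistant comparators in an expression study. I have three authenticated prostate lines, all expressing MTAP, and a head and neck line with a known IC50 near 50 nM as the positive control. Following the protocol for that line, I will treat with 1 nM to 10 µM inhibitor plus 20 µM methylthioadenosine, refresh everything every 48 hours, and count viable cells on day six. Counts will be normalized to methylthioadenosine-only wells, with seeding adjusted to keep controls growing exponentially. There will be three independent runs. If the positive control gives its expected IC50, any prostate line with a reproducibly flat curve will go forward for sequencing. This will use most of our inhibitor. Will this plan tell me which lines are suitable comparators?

Your dose range is generous. The top concentration is 200 times the control's IC50, and refreshing every 48 hours makes loss of inhibitor or methylthioadenosine an unlikely reason for a flat curve. All three lines express MTAP, so none simply lacks the target. Normalizing to methylthioadenosine alone accounts for that compound's own effect, and keeping controls exponential stops confluence from hiding a difference.

The six days are harder to justify, because they were chosen for another line. Blocking MTAP lets methylthioadenosine accumulate and interrupts its salvage, disturbing polyamine metabolism and methylation. Those effects can take several divisions to slow growth, as existing pools and methyl marks are diluted. How fast do your prostate lines divide? A line doubling daily completes six divisions in your assay, while one doubling every 60 hours, which is plausible for prostate cells, completes fewer than three. Exponential growth does not guarantee enough divisions.

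Suppose growth only begins to slow after three or four doublings. The slower line would then look flat at every dose, since extra inhibitor cannot hurry things once the enzyme is fully blocked. It would look flat in all three runs, and your positive control would still give 50 nM. You would sequence a sensitive line as resistant, and might mistake the expression profile of slow growth for a resistance mechanism, with little inhibitor left to find out. I cannot say that your lines will respond late, but this design could not distinguish that from true resistance.

So I would not select comparators on the day-six curves. Spend the inhibitor on a longer assay with fewer doses, perhaps 100 nM and 1 µM, keeping your controls and three runs. Passage as needed and track cumulative growth until each line's controls have doubled at least twice as many times as the head and neck line needs to show its response, which may take several weeks. Sequence only the lines that still keep pace with their controls, and describe them as resistant over that exposure.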